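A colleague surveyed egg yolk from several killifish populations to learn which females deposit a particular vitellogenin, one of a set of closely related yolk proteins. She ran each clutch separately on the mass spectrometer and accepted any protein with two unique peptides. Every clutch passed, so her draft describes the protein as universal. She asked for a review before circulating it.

Peptide identifications come from matching spectra to sequences, and among close relatives, several "unique" matches can appear without the gene. Two peptides therefore cannot establish universality, and requiring zero could conceal every absence.

She should plot each clutch's mean exclusive-peptide count against its coverage of the residues those peptides cover in any clutch. Strong, almost complete signal supports presence. A separate cluster with faint, scattered signal suggests absence. Representative calls need independent confirmation.

If she ever multiplexes with tandem mass tags, coverage will mislead, so she should compare intensities against known negatives within each batch.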